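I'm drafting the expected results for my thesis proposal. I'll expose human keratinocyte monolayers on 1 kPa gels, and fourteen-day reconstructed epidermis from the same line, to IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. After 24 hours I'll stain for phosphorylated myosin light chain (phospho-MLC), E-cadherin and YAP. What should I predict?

Your two cultures share a cell line, but differ in attachment and maturity. Wherever a signal depends on particular structures or cell states, its response can follow their fate, so each model needs its own prediction.

On gels, myosin works in stress fibers tied to matrix adhesions, which inflammation enlarges. In upper epidermis, much of the phospho-MLC lies at the borders of differentiated cells, and inflammation impairs both junctions and differentiation. That may be why the models disagree, although it isn't proven. A single prediction of increased staining would make a sound tissue experiment look like a failure.

Predict that phospho-MLC will rise in the monolayers, despite the soft gel, and fall in the epidermis. Predict disrupted junctions and more nuclear YAP in both, since neither change implies greater myosin phosphorylation.

Stain both phosphorylated forms. In untreated tissue, expect phospho-Ser19 MLC to be cytoplasmic and strongest basally, and phospho-Thr18/Ser19 MLC to outline spinous and granular cells. After treatment, both should weaken and the outlines should fragment. Subtract background and calculate treated/control ratios separately for each model. The response may vary between cell lines and no general fold change is established, so estimate the size from independent pilot cultures.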